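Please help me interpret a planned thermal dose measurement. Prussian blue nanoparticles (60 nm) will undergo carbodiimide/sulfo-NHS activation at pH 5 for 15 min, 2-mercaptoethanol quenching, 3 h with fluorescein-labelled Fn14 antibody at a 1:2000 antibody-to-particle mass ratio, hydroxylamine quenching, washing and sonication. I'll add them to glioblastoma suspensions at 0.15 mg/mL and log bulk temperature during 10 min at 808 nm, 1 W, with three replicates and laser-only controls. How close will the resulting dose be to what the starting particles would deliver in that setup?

Let's begin with where the heat comes from. Prussian blue absorbs 808 nm light through charge transfer between iron(II) and iron(III) throughout its lattice, and nearly all that energy becomes heat. Could the antibody interfere? At 1:2000 by mass, we have only 75 ng/mL of it, or roughly one antibody per few particles. Neither protein nor fluorescein absorbs appreciably at 808 nm, and such sparse surface attachment will barely touch a bulk lattice transition.

Next we should consider the chemistry. Mercaptoethanol and hydroxylamine are reductants, so they could convert some pigment to Prussian white, and prolonged alkaline exposure can decompose it. But activation at pH 5 suits the material, the quenchers are washed away, and reduced pigment reoxidises in air. How much would we have to lose? At 0.15 mg/mL, absorbance is roughly 1.5 to 3 per centimetre. If we take an absorbance of 2 across the sample, losing a fifth of the pigment only lowers the absorbed fraction from 99% to about 97%. A shallow well gives less margin, but a major drop would still require obvious fading.

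Washing could also lose particles or leave aggregates. Provided 0.15 mg/mL refers to the recovered material, losses are already accounted for, and sonication should keep settling modest over ten minutes. Binding to cells changes where heat starts, but it spreads across cellular distances far faster than we log bulk temperature.

So we should expect essentially the same heating curve and thermal dose as from the starting particles at matched concentration and geometry. As a rough estimate, temperature rises should agree within 5 to 10%, with the laser-only control warming little. If we express dose as CEM43, each degree above 43 °C doubles the accumulation rate, so small temperature differences will look larger on that scale without implying altered particles.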